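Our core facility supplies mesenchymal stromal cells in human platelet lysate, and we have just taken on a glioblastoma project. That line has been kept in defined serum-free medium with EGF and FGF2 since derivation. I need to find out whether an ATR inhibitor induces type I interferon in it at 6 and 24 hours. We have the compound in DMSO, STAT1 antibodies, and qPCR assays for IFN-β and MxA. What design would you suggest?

Keep your present medium and use an ordinary matched vehicle. Platelet lysate can raise resting interferon signalling when the assayed cells are grown in it, which calls for adaptation to bovine serum and a comparison of baselines. Your glioblastoma line has always been in defined medium, so that concern does not apply. Adding serum would cost time and could alter the cells' differentiation state.

1. Expand enough cells for three independent experiments within a narrow passage range. Seed at equal density, with the same growth factor concentrations and feeding schedule throughout.
2. Prepare a dilution series of the inhibitor, keeping the final DMSO concentration identical in every well. Include DMSO-only wells at both timepoints.
3. Add interferon to separate wells to show that phospho-STAT1 and MxA can rise. Transfect poly(I:C) into others to show that the cells can make IFN-β, and include a control with transfection reagent alone.
4. Harvest RNA and protein at 6 and 24 hours, with phosphatase inhibitors in the protein lysis buffer. Measure viability in parallel so that you can recognise doses dominated by cell death.
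5. Blot phospho-STAT1, total STAT1 and a loading control. Run the qPCR with a reference gene that is stable under treatment, and include controls without reverse transcriptase, because the IFN-β gene has no introns.
6. Calculate ΔCt as target minus reference, then ΔΔCt as treated minus DMSO at the same timepoint. Report 2^(−ΔΔCt), doing the statistics on the Ct scale. If IFN-β is undetectable in vehicle wells, say so and avoid quoting an exact fold change.

A reproducible, dose-related rise in the transcripts, supported by phospho-STAT1, indicates induction. If the inhibitor does nothing while both positive controls work, report no detectable induction at these doses and times.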